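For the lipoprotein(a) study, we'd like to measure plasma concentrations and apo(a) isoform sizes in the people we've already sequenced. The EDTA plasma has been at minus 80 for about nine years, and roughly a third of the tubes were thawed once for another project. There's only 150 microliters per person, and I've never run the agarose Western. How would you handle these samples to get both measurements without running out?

You have plenty, as both measurements together should take under 50 microliters. Thaw each tube once on ice, mix, spin briefly, and make one 20 microliter aliquot for concentration, three of 10 for Westerns, and two reserves. Run the concentration assay that day and refreeze the rest.

Use an isoform-insensitive ELISA calibrated in nmol/L, in duplicate, which needs only a few microliters after dilution. Automated immunoturbidimetry is easier for large numbers, but dead volume can consume most of your sample, so ask first.

Use those concentrations to load similar amounts of Lp(a), roughly 100 ng per lane to start. Run reduced samples on a 1.5% SDS agarose gel, transfer to PVDF, and detect with anti-apo(a) and chemiluminescence. Include a standard with known kringle IV numbers every few lanes. Practice on spare plasma first, or, if this is a one-off, send an aliquot to a lab that phenotypes routinely.

One previous thaw is usually tolerable, but long storage can lower readings, so randomize thaw history across plates and include it as a covariate.

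Single bands are common because large isoforms are often barely expressed, so repeat with more plasma before calling anyone homozygous. If your sequencing is whole genome, KIV-2 depth gives a useful cross-check, though it sums both alleles.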